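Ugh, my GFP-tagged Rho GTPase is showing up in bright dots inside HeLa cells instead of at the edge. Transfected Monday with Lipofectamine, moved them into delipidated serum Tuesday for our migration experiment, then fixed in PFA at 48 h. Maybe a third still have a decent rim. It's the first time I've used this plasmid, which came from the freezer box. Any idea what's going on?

My best bet is that you're making more GTPase than the cells can handle. At 48 hours, a strong promoter can swamp RhoGDI and the prenylation machinery, leaving excess protein on endomembranes or in aggregates. Check your existing slides: if the cells with good rims are the dim ones, that's probably it. Use a quarter as much plasmid, around 100 to 250 ng per six-well well topped up with empty vector, and image at 16 to 24 hours.

If dim cells have dots too, consider these, in order:

- The plasmid may not be what the label says. Get the whole thing sequenced, and check that GFP is on the N terminus, the C-terminal CAAX motif is intact and there are no activating or dominant negative mutations. Check the family member too, since RhoB and RhoD normally sit on endosomes, and Cdc42 is partly at the Golgi.
- Delipidated serum may be shifting the protein. It lowers cholesterol supply and removes signals such as LPA, both of which can affect Rho family recruitment. If normal serum restores the rim, shorten the treatment as far as your migration assay allows.
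- Fixation may be spoiling the pattern. If live cells look fine, use fresh, prewarmed 4% PFA for 10 to 15 minutes and skip detergent unless you need antibodies.

You can separate most of this in one run while the sequencing is out. Transfect at your usual and reduced DNA doses, keep each in normal or delipidated serum, and image live before fixing the same wells. Small, moving dots or rings suggest vesicles, which you can confirm with fluorescent transferrin or LysoTracker, while large, very bright lumps suggest aggregates.

If low transient expression is still too uneven, make an inducible line and sort for dim cells. Bear in mind that wild-type RhoA and Rac1 are largely cytosolic at rest, so a faint rim over a diffuse background is a healthy result.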